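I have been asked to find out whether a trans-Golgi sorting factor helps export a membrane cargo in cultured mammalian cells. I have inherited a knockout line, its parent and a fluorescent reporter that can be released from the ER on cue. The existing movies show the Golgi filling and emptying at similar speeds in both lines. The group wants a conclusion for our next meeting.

So far I can claim only that bulk exit speed is preserved. When AP-1 or BIG1/2 is lost, apparently unsorted tubules can drain the Golgi along microtubules. My factor might be masked likewise, though I must test that.

I need both lines with and without 10 µM nocodazole, added four hours before release and maintained. I will confirm that stacks scatter and controls still export, then image for two hours, masking every stack with a Golgi marker. Arrival needs separate measurement, since late delivery resembles slow exit.

From the peak I will fit F(t) = A·exp(−t/τ) + C, or report retention if nothing declines. If τ(knockout)/τ(control) is consistently larger in nocodazole across independent experiments, that suggests a bypass.

With microtubules intact, I will look for excess tubules and for sharing with a normally separate cargo. Rab11 imaging at high resolution will help distinguish Golgi retention from attached endosomes.

Nocodazole is nonphysiological, so any delay shows a role in microtubule-independent export without giving the factor's share of normal traffic.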